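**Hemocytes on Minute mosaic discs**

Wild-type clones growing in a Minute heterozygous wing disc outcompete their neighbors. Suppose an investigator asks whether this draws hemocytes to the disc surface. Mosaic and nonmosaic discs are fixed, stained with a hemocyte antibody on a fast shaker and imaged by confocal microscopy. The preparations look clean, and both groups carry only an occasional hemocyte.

Nearly bare discs cannot establish that recruitment is absent. Every wash and agitated incubation selects which cells remain, and vigorous handling can remove even recruited hemocytes. Omitting washes also fails, because loose cells then inflate and scatter the control counts. Between these extremes, controls shed more cells than competing discs, and that difference is the quantity sought.

Washing must therefore be titrated.

1. Use a nuclear hemocyte reporter, and fix for 30 minutes in 4% paraformaldehyde at room temperature.
2. Give control and known recruiting discs 10-minute washes in PBS with 0.1% Tween-20 under gentle rotation.
3. Count samples after each of zero to five washes, and after the complete antibody protocol.
4. Plot the counts and select the point, often three or four washes, where controls are uniformly low while recruiting discs keep cells.
5. Hold those conditions constant for independent samples.

Report wash-resistant hemocytes per disc, stating wash number, length and agitation. The evidence comes mainly from Myc-driven competition and is mixed across laboratories, so confirm the separation in your own material.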